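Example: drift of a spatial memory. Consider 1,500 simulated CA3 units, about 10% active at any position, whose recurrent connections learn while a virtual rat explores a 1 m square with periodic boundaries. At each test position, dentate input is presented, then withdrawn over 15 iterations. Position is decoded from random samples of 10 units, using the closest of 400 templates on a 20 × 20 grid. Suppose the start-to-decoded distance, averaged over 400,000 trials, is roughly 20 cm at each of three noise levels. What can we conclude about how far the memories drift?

Our measured distance contains both movement of the memory and decoding error, so let's ask what we'd get with no movement at all.

Template decoding grew up on recorded place cells, typically dozens, selected for having fields that together cover the arena. It relies on some cells firing wherever the animal is, in combinations that distinguish locations. Do ten random units at 10% activity give us that?

The chance that all ten are silent is about 0.9 to the tenth power, or 35%. Those trials give the decoder almost nothing to work with, and a guess on a periodic 1 m square misses by about 38 cm on average. That alone contributes roughly 13 cm to our mean. Another 39% of samples have just one active unit. A single field covering a tenth of the arena has a radius near 18 cm, so those trials plausibly miss by 10 to 20 cm, adding roughly 4 to 8 cm.

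We have therefore reached about 20 cm with a perfectly stationary memory. Averaging 400,000 trials only makes that bias precise, and a floor set by sparse sampling would also explain why noise level makes no difference.

We cannot conclude that memories drift 20 cm, or that drift is independent of noise. The figure is probably mostly decoding error, although real drift could hide beneath it. We should decode from all 1,500 units before and after withdrawal and measure the wrapped distance between those positions. Running the ten-unit decoder before withdrawal will show its floor, but simply subtracting that won't recover drift.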